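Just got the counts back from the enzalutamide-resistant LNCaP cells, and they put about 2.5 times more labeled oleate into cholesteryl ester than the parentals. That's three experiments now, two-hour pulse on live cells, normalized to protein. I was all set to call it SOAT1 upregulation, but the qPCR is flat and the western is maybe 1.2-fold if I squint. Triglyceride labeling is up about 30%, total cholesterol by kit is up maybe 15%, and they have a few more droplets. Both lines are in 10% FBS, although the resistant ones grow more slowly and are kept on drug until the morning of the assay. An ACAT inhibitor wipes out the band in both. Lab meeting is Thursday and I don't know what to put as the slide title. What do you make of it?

I'd title it "Enzalutamide-resistant LNCaP cells show 2.5-fold higher cholesteryl ester labeling with little change in SOAT1 expression." My best bet is that more cholesterol is reaching the enzyme. These are the explanations I'd consider, likeliest first.

1. The ER gets more cholesterol from uptake, synthesis or reduced efflux. Cholesterol is both substrate and activator for SOAT1, and the ER pool is too small to show in a total cholesterol kit. Compare the lines after overnight lipoprotein-deficient serum, with and without 50 µg/mL LDL added back. A gap that closes and returns with LDL points to lipoprotein supply. If it persists, try a statin to test synthesis.

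2. Drug exposure or slower growth is responsible, rather than resistance itself. Slowly growing cells need less cholesterol for membranes and may store the surplus. Match confluence and feeding, take resistant cells off drug for three to seven days, and give parentals 48 hours on it.

3. Oleate uptake or dilution of the label differs. The triglyceride rise suggests this contributes, but normalizing to it still leaves about 1.9-fold. Check phospholipid labeling and use about 100 µM oleate on BSA to swamp endogenous pools.

4. The enzyme has more activity per molecule. If the other tests leave this open, assay microsomes with saturating cholesterol and labeled oleoyl-CoA.

The quickest discriminator before Thursday is your usual pulse with and without 25-hydroxycholesterol, at about 2.5 µg/mL starting two hours beforehand, to push esterification toward its maximum. If the lines converge, their capacity is similar and supply is the likely difference. If the gap holds, move the microsome assay up your list.

I wouldn't claim greater ester storage yet, since a pulse mainly reports synthesis and those droplets could be triglyceride. Running your kit with and without cholesterol esterase, if it allows that, will estimate ester mass, though LC-MS is better if esters are a small fraction of the total.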